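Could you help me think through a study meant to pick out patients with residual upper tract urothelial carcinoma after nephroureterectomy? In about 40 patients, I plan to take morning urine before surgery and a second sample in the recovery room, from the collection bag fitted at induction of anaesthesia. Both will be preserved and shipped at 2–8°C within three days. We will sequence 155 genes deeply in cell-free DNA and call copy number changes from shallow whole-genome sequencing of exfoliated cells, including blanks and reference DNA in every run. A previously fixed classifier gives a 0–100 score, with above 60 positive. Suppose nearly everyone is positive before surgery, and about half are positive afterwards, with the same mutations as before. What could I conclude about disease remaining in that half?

Let's imagine we call that half residual disease, the blanks and reference DNA look perfect, and follow-up shows we were wrong. Those controls test the laboratory work, so we need to go back to when the urine entered the bag.

The bag was fitted at induction. Until the ureter is clipped, the tumour-bearing side can drain into it, and surgical handling may shed extra cells and DNA. Our postoperative sample therefore includes urine made while the tumour was still in the patient. Could that be enough to score above 60? Very plausibly, since nearly everyone's preoperative urine already does, and deep sequencing can tolerate considerable dilution. Matching mutations don't help, because the removed tumour and any remaining deposits would share them.

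Would a fresh bag fix it? Only partly, as tumour material can linger in the bladder and catheter. Positives and negatives could then differ simply in clipping time, shedding, urine output, irrigation or bag emptying.

So we can conclude that tumour-derived DNA was in the bag, but we cannot say that this half has residual disease. Carryover from the resected tumour is the likeliest explanation for many of them. We should instead collect fresh urine after washout and catheter removal, roughly two to four weeks later, record any intravesical chemotherapy, and compare results with cystoscopy, imaging and recurrence. Persistent positivity then would suggest remaining urothelial disease, including in the bladder, although a negative would not exclude nodal or distant disease.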